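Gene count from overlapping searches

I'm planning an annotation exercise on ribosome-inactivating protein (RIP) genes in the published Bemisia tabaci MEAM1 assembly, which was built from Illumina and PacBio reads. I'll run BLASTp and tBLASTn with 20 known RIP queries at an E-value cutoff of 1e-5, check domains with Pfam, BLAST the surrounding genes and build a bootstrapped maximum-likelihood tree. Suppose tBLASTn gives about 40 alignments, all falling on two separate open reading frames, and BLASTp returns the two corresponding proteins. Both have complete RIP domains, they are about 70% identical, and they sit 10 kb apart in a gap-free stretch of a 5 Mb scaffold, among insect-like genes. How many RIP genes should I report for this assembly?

Count distinct loci, since 20 related queries each finding the same two targets would produce about 40 alignments. Here tBLASTn and BLASTp agree on two separate open reading frames. Each has a complete RIP domain, so they are not fragments of one gene, and at about 70% identity they are far too divergent to be plausible alleles assembled twice. Their 10 kb spacing is consistent with a tandem duplication.

Because RIPs are best known from plants and bacteria, you might wonder whether foreign sequence was misjoined to whitefly DNA. Such joins are most likely at scaffolding gaps or contig ends, whereas these genes lie in continuous sequence among insect-like genes on a 5 Mb scaffold assembled with long reads. That makes a false join unlikely, and it gives you no reason to discount either gene. The tree will help establish their origin without changing the count.

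Report two RIP genes in the MEAM1 assembly.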